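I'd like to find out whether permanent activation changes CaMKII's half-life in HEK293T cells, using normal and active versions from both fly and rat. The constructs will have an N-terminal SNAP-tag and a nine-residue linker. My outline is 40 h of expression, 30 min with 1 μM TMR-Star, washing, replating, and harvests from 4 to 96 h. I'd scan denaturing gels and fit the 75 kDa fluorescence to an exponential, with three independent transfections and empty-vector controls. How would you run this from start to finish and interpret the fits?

Faster loss of the 75 kDa band suggests a shorter half-life. Growth could undo that reading: with equal protein loading, roughly daily division gives even a stable protein an apparent 24 h half-life, and active CaMKII might alter growth.

After labelling, wash, block with nonfluorescent SNAP substrate, and replate equal aliquots sparsely. Harvest entire wells at 4, 8, 24, 48, 72 and 96 h, checking viability, and load equal fractions of each. Subtract empty-vector background, normalize to 4 h, and fit each transfection separately (half-life = ln2/k). Compare active with normal within each species.

Division doesn't reduce fluorescence per well, so in healthy cultures loaded this way, faster decay does mean faster degradation.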